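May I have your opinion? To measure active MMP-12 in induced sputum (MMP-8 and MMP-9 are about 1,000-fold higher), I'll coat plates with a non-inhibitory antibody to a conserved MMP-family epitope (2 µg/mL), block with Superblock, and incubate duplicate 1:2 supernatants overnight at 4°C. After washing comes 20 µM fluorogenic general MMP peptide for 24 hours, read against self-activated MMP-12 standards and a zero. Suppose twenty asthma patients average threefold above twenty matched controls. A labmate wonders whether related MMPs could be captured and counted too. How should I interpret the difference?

Let's start with what a capture activity assay was built for. With purified enzyme, MMP-12 is the only protease present, so any antibody that holds it and any peptide it cuts will do. In a mixture, we need either the antibody or the substrate to be selective. Here the antibody recognises a conserved family epitope and the peptide is cut by many MMPs, so neither step picks out MMP-12. Our standards will still look excellent, because they contain no competitors.

Now we add sputum, with roughly a thousand times more MMP-8 and MMP-9. Both should bind, survive washing and, because the antibody is non-inhibitory, cleave the peptide. Could latency or bound TIMPs rescue us? Their combined disadvantage in capture, active fraction and turnover would have to be about a thousandfold just to bring their signal down to that of MMP-12, and about ten-thousandfold to make it minor. That is implausible with these reagents. As a rough illustration, if only 1% were active, with similar capture and turnover, they would still outweigh fully active MMP-12 tenfold.

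We also have a limited number of antibody sites. The abundant MMPs, including their inactive forms, can crowd MMP-12 off the plate, whereas the standards have those sites to themselves. So even the size of the difference may be distorted.

Your labmate is therefore right. We should read the threefold result as higher captured MMP activity in asthma, most likely dominated by MMP-8 and MMP-9 and possibly reflecting more neutrophils. MMP-12 itself could be up, unchanged or down. To measure it, we need an MMP-12-specific, non-inhibitory capture antibody, ideally with a more selective substrate. We should then confirm that active MMP-8 and MMP-9 at sputum concentrations give negligible signal, and that MMP-12 spiked into sputum is recovered.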